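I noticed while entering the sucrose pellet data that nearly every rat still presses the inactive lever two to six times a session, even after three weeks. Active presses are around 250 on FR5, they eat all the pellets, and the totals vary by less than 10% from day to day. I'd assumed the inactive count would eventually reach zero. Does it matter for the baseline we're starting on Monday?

No, it doesn't matter, and you can start on Monday as planned. Two to six inactive presses against about 250 active ones means roughly 98% of responses are on the correct lever, far above the usual criterion of 2:1 or 3:1. With all the pellets eaten and less than 10% daily variation, your rats are well trained and stable.

The inactive count rarely settles at zero. Rats explore, rear and bump the lever, and because those presses cost almost nothing, there is little pressure to stop. I wouldn't add training or a penalty, since changing the procedure now could unsettle a good baseline.

A few things will help with the next stage:

- Keep the session time, feeding schedule and chamber assignments the same, and use each rat's mean over the last three to five sessions as its baseline.
- Report inactive presses as raw counts, because going from two to four looks dramatic as a percentage and means very little.
- If you later test a drug, don't rely on unchanged inactive pressing to rule out sedation. The counts are too low to show a decrease, so use a locomotor measure instead.

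I'd only look more closely if a rat's inactive count climbed into the dozens for several sessions, and then I'd check its lever and pellet dispenser first.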